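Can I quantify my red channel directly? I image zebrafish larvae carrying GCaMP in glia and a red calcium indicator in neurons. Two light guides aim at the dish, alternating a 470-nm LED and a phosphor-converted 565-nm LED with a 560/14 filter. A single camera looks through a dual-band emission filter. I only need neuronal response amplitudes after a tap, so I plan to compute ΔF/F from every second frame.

First make sure those frames contain only red fluorescence. GCaMP barely absorbs at 565 nm, but your LED has a second emission peak around 425 nm. A 560/14 filter blocks over a limited range and may let that violet light through, and your light guides have no dichroic to divert it. Any GCaMP fluorescence it excites reaches the camera through the green emission band. That raises the baseline, shrinks neuronal ΔF/F and can mix in glial fluctuations.

Compare the LED's complete spectrum with the filter's transmission in the violet. Then mount a 450-nm longpass in series with the 560/14. Take a larva expressing only GCaMP and record 565-nm frames with the longpass in and out, holding power and exposure fixed. A decrease larger than the longpass's normal loss at 560 nm reveals a leak. There is no established figure for its size, so rely on this measurement.

If you find one, keep the longpass and record the tap responses again. You could omit it with verified violet blocking or a red-only emission filter.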